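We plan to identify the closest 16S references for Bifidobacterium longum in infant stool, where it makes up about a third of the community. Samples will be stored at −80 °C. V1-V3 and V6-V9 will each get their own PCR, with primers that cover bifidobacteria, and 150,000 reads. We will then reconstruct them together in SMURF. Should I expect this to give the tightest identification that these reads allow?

Most people would first worry about losing the taxon through shallow sequencing, but at that abundance and depth it should have plenty of reads.

I would look instead at a process that shapes your data but has no term in the model. Its contribution gets booked to whichever term can imitate it. In binding experiments on the protein KRas, for example, a slow signal can come from the protein itself, probably as it converts from a non-binding state. A model lacking that step should wrongly credit the signal to a competing molecule.

Your missing process is regional PCR bias. SMURF expects a reference to contribute equally wherever it amplifies, so excess B. longum reads in one region can be booked to other references predicted to amplify only there. Miscalled bases can enlist near-identical references too. Your organism would then look harder to identify than it is.

You therefore can't count on the tightest answer. A joint reconstruction fits read counts, so unlike an intersection of lists, it can grow. It helps on average, yet a substantial minority of species are better resolved by one region, and I can't predict whether yours is among them.

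Add a whole-community run for each region, with unchanged settings. Take every B. longum group, spread its frequency equally over its members, and rescale these to proportions p summing to one. Compare and report the effective candidate numbers, exp(−Σ p ln p). Adopt the narrowest list provisionally, and check it against an isolate's full-length Sanger sequence if you can.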